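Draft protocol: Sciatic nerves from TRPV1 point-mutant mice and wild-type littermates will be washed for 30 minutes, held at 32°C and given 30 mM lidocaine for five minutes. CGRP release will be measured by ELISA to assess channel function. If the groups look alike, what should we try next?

Comments: This assay counts a final product without identifying its source. Wherever a second mechanism sustains the output, losing the first seems harmless. Likewise, gently permeabilised, non-replicating HIV particles make DNA without their usual capsid stabiliser, possibly because leftover membrane supports the core.

Here the channel's substitute is release drawing partly on internal calcium stores. It appears at 30 mM, while wild-type release falls, so even a dead channel could pass as normal. At 10 mM, losing TRPV1 or TRPA1 removes over 90% of release.

1. Take fresh nerves, since responses can desensitise.
2. Collect two five-minute baselines, then stimulate for five minutes with 10 mM lidocaine at pH 7.4.
3. Subtract the second baseline and compare genotypes, committing all scarce tissue to this concentration.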